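A cutoff suited to strong signals can discard an entire population of weak, real ones. Modellers who reconstruct the nucleus from DNA contact frequencies often drop rare contacts between chromosomes as noise. Collectively, those contacts position the chromosomes, so the model gets their placement wrong while their internal folding looks convincing. What survives gives no warning of what was lost.

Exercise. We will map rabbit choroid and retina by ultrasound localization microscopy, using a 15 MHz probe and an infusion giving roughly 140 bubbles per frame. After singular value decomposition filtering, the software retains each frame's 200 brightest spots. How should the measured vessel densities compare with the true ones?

Solution. Selection by strength penalises whichever class is weakest. Retinal bubbles correspond to the rare contacts, and the choroid to the convincing folding. Expect a good choroid, but retinal density that may be too low, even zero, probably because clutter and noise take the remaining places.

Exceeding the expected count does not make a cap safe. Reprocess without it, and look for coherent retinal vessels against the avascular vitreous before blaming anatomy or flow. Unlike lowering the contact cutoff, this only diagnoses the problem, because false localizations pour in. To measure density, register frames, filter out residual tissue and subtract the standard deviation of vitreous intensity before localizing uncapped. Keep tracks lasting at least 10 frames, and check that the vitreous is nearly empty.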